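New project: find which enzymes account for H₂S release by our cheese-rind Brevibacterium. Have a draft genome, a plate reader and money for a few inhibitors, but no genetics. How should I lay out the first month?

I'd build the month around enzyme activity in extracts, using inhibitors as supporting evidence, since they aren't selective enough to name an enzyme.

In week one, search the genome for methionine γ-lyase, cystathionine β- and γ-lyases, CBS, cysteine synthases, desulfhydrases and 3-MST. Sort the hits into likely producers and consumers, since apparent CBS hits are often the cysteine synthases CysK or CysM, which use up sulfide. Meanwhile, grow cultures with good aeration at about 25 °C and establish a zinc-trapped methylene blue assay at 670 nm. Brevibacterium makes plenty of methanethiol, so don't rely on smell or lead paper alone.

In week two, give washed cells 1 mM cysteine, cystine, homocysteine or thiosulfate in sealed vials, with no-substrate and boiled-cell controls. Find an interval over which release is linear, and keep standards away from samples.

Spend week three testing propargylglycine and aminooxyacetate at about 0.01 to 2 mM, with 30 minutes of preincubation, on three independent cultures. Compare cells with bead-beaten lysates to distinguish poor uptake from insensitivity, and check that neither inhibitor alters a sulfide standard. Release is production minus consumption, so if aminooxyacetate raises it, one possibility is that you have inhibited a cysteine synthase.

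In week four, run lysate on a native gel and stain with cysteine, pyridoxal phosphate and a bismuth or lead salt. Dark bands mark sulfide-producing enzymes, and mass spectrometry of those bands against your genome gives you candidates by name, so save money for that. If no bands appear, assay ion-exchange fractions instead. Test 3-MST separately with 3-mercaptopyruvate, as the gel will miss that two-step route.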